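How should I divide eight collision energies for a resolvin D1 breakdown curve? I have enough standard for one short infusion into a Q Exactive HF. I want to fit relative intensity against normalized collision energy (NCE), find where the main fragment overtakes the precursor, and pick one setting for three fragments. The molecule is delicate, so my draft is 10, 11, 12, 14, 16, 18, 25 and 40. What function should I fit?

The spacing matters more than the function. The HF accepts NCE 10, but mediator spectra often stay almost unchanged up to about 18. A minimum applied energy would explain this, though the cause is not established, and being delicate does not exempt a molecule. Six of your settings could therefore amount to one, leaving three effective energies for a four-parameter fit.

1. Collect replicate scans at 10, 18 and 20 first. The figure of 18 rests on one instrument and does not cover every compound. If 10 and 18 agree within scatter, skip everything between them. If they disagree, add low settings. If all three agree, keep moving up until the spectrum changes.

2. Pack your points just above that edge. For an edge near 18, complete the eight with 22, 24, 27, 32 and 40.

3. Extract the precursor and fragments within 5 ppm, and divide each by the summed intensity of its scan.

4. Leave out points below the edge and fit each ion to a shifted log-normal curve:

   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

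   E is NCE, s scales the height, δ is the shift, and μ and σ control position and width. Keep σ and E+δ positive. You need at least five distinct energies, counting the plateau once. Run bounded Levenberg-Marquardt least squares from a grid of starting values and retain the fit with the lowest Akaike information criterion.

5. Plot residuals against NCE and inspect both ends for trends. Dense data generally leave residuals under 0.1 in relative intensity, but small residuals prove less with so few points.

6. Read the curves only above the edge. If the main fragment already beats the precursor on the plateau, report the crossover as unresolved. For your assay, multiply the three fitted fragment curves and choose the NCE where the product peaks.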